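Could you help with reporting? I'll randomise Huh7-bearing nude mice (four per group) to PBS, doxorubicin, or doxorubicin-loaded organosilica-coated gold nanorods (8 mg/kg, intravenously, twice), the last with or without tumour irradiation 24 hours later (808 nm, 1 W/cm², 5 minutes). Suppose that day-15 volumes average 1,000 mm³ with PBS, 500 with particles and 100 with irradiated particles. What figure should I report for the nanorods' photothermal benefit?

I first need the comparison that isolates irradiation. Setting 100 mm³ against PBS gives 90% inhibition, but that includes the doxorubicin delivered by the particles. The two particle groups share the same formulation and dose, so 100 against 500 is the relevant pair.

Could the laser have done this without nanorods, given that there is no light-only group? To suppress growth fivefold with a five-minute exposure, it would need to bring tumours to roughly the upper forties Celsius. Unpigmented tissue absorbs weakly at 808 nm, and at 1 W/cm² I would expect only a few degrees of warming, so that explanation is unlikely.

I also consider that nanorod heating can release doxorubicin and sensitise cells to it. Those effects belong to the benefit of irradiating this formulation, although they mean I can't assign it all to direct heat killing or claim synergy.

I would report an 80% lower mean day-15 tumour volume with irradiation than with the same loaded nanorods alone (100 versus 500 mm³, four mice per group), with a confidence interval from the individual volumes. The 90% inhibition relative to PBS describes the combined treatment.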